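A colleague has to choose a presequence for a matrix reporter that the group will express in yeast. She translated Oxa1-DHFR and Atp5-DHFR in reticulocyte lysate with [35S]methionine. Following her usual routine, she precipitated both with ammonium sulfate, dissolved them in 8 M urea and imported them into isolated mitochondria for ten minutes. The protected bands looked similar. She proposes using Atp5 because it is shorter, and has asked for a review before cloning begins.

These gels cannot support the choice, because the preparation affects the two substrates in opposite directions. Precipitation and urea help the weak Atp5 fusion but hinder the strong Oxa1 fusion, enough to hide a real advantage for Oxa1. The probable explanation is that the Oxa1 presequence recruits factors from the lysate, including TOMM34, which limits aggregation and promotes import partly through Tom70. Denaturation would remove that help.

She should repeat the comparison with the precursors left in their lysate.

1. Translate each construct and divide it in half. Leave one half untouched and undiluted, and denature the other as before.
2. Preincubate mitochondria with intact Tom70, about 50 µg per reaction, for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH.
3. Add untreated lysate last, at 1% by volume, and mix at once. Use the matching share of denatured material in parallel tubes. Do not predilute for easier pipetting, since Oxa1-DHFR aggregates in buffer within about ten minutes.
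4. End the imports by tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Digest with 100 µg/ml proteinase K for 30 minutes on ice, then add PMSF. Include reactions without membrane potential to reveal folded DHFR that merely resists protease.
6. Calculate efficiency as (control-corrected mature signal ÷ input precursor signal) × (methionines in precursor ÷ methionines in mature protein).

She should rank the presequences by their efficiencies in untreated lysate. The denatured tubes will show how far her routine shifted the ranking, although they cannot separate the effect of precipitation from that of urea.

I expect Oxa1 to come out ahead. This behaviour is established for only a few DHFR fusions, and rabbit lysate is not yeast cytosol, so she should confirm the winner with the actual reporter in cells.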